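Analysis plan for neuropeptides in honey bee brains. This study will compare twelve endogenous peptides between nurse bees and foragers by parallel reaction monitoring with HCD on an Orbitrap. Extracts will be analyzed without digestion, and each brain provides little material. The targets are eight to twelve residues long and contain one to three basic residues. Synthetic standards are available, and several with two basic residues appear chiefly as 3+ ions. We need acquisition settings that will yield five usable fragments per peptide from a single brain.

The usual approach is to apply a normalized collision energy (NCE) of 30, perhaps reduced to the low twenties for triply charged ions. That can be far too much when an ion's charge exceeds its number of basic residues. The excess proton is thought to promote backbone cleavage, and the optimum can lie in the mid-teens, about ten units beneath that of the next lower charge. Several specific fragments can already be intense there, so our five-fragment requirement warrants no upward adjustment.

These expectations come from HLA-type peptides on an Exploris 480, and the size of the shift is uncertain. We will therefore determine settings on our own instrument.

1. We will total Arg, Lys and His at all positions, omitting the N-terminal amine. Precursors whose charge exceeds the total will be retained and optimized first. Short 3+ ions in this group will provisionally receive NCE 16, and ions not exceeding their total will receive 28.
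2. Standards will be infused in mixtures with no shared isolation windows.
3. Every charge state will be measured from NCE 4 to 42 at intervals of 2, with five scans per level in random order. The levels below 20 are essential, since the peak may lie among them.
4. Only fragments of three or more residues will be scored, with precursor-derived ions excluded. After averaging replicates, we will select the energy that maximizes the absolute intensity of the fifth-ranked fragment. Residual precursor will not count against a setting, because depleting it can cost long fragments.
5. We will verify that the score drops above and below the optimum. Gain will equal the score at the optimum divided by the score at NCE 30. A clear benefit requires a gain of at least 1.5 and a one-sided Welch's p below 0.05.
6. LC-MS runs will confirm each dominant charge state and supply reference spectra at the selected energies. Settings will then be fixed for both groups of bees.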